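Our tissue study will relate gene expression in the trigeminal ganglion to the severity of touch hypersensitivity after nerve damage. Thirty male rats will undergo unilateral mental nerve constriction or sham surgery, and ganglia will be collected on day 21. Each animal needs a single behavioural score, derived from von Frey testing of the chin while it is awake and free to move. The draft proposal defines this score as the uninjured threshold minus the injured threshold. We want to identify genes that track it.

The score will instead be the injured side's change from its own baseline. The uninjured threshold can roughly double in the three weeks after constriction while the injured side remains stable. The draft score could therefore select genes that track reduced responsiveness on the opposite side.

**Training.** For about 12 days, rats will learn to rear and eat sweet biscuit continuously from the tester's fingers, exposing the chin. Snatching resembles withdrawal and will prompt immediate removal of the food. Submissive rats may have a cagemate present. We will allow for excluding about 5% that refuse hand feeding or always respond to the weakest filament.

**Range.** We will use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Thresholds during feeding average roughly 16–32 g, so a 15 g ceiling would erase much of the variation we need. Three baselines will confirm the range.

**Sessions.** With ethical approval, rats will be fasted overnight, tested in the home cage and then fed. Fasting and rewards will stay constant, and the first postoperative day will be skipped. Starting at 8 g, we will press perpendicularly, clear of the midline, until the filament just bends. Flinches and fast withdrawals are positive, slow turning or sniffing is negative, and doubtful trials are repeated. Force will decrease after positives and increase after negatives, giving six responses around threshold per side. Complete nonresponse will be flagged as 40 g.

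**Calculation.** Threshold in grams is 10^(X + 0.20k), with X the log10 final force and k from Dixon's table. Each side's score is log10(day 21 threshold/mean baseline).

**Interpretation.** Evidence for the drift comes from one laboratory's male rats, and its cause is unknown, so we will plot both sides against shams before examining expression. If the injured side has not fallen relative to shams, we will report no detectable mechanical hypersensitivity and will not describe correlated genes as markers of it.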